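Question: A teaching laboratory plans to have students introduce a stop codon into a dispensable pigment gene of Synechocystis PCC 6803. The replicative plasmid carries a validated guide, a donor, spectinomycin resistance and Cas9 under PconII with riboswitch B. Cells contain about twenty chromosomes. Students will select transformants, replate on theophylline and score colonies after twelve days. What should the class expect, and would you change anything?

Model answer: A toxic enzyme is being made at a modest level, yet it must act on many targets in each cell. Such an arrangement can look successful at first, since cells tolerate it when it is off. That tolerance says nothing about whether it does enough when it is on. If it does not, untouched targets persist and are inherited.

Here the enzyme is Cas9 and the targets are the copies of the pigment gene. The class should expect to obtain transformants but few fully edited colonies. PconII designs perform poorly in this organism, probably because induced Cas9 is insufficient, although the evidence is too thin to give a percentage. Remaining wild-type copies could mask the colour change, leading students to conclude that the gene has no effect on pigment.

The construct needs more induced expression while keeping leak low. Retain riboswitch B, which is tight, and place it behind Ptrc, the Ptrc 5′ UTR and the constant region. Switching to riboswitch C would not help, as it is weak and leaky. Students should select without inducer, suspend fresh colonies to an OD730 of 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. They should look for heavy killing and confirm survivors by genotyping. Adding PnrsB driving LVA-tagged MazF lets them remove the vector on nickel afterwards.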